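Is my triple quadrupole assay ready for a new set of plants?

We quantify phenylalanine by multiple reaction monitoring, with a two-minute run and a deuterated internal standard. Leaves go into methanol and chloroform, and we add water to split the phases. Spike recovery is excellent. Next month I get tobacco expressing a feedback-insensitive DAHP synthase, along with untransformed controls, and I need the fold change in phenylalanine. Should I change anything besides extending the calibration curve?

Yes. Those plants may accumulate arogenate, which becomes phenylalanine during unbuffered extraction and can inflate your reading severalfold. Deuterated standards and spikes track only losses, so they miss this.

Replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase and redissolve it in 80% methanol containing 1 mM NaOH.

Arogenate also forms phenylalanine ions inside the spectrometer, and these pass your transitions. Use a zwitterionic HILIC gradient long enough to resolve the two compounds, and integrate only the peak at your phenylalanine standard's retention time. Arogenate elutes later.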